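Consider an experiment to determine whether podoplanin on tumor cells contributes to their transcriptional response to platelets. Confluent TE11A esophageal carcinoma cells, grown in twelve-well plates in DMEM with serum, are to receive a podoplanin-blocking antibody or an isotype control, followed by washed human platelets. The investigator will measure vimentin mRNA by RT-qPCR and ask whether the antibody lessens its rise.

An inhibition experiment needs a good response to inhibit. Platelets do induce vimentin mRNA in TE11A cells in ordinary DMEM, but the induction is stronger with 2 mM EGTA, a calcium chelator that by itself leaves baseline expression unchanged. One possible explanation is that calcium lets platelets activate before they reach the cells. Another is that EGTA loosens cell junctions and improves access.

The dose matters greatly. DMEM contains about 1.8 mM calcium, making 2 mM roughly equimolar, and more than 3 mM almost abolishes the response. Never add extra as a precaution. With a different line or medium, compare a calcium-equimolar dose against none before concluding that the cells respond weakly.

For the podoplanin experiment, give the cells fresh medium containing the appropriate antibody. Add EGTA to 2 mM, then immediately add citrate-washed platelets to about 2 × 10⁷/mL. Include no-platelet wells with EGTA for each antibody. After 18–20 hours, rinse away the platelets and extract RNA. Judge the blockade by comparing induction between the two arms, both at 2 mM EGTA.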